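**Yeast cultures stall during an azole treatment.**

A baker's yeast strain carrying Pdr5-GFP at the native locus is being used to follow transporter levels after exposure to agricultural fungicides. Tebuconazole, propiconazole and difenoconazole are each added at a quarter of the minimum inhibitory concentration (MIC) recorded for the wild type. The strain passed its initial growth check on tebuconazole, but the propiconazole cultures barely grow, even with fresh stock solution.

**Possible cause.** GFP may weaken protection against some azoles only. Passing on one does not validate its relatives, and a fourfold loss turns your dose into a full MIC.

**Diagnosis.** Grow the wild type, fusion and pdr5 deletion in parallel on every fungicide, using doubling concentrations between the deletion's MIC and twice the wild type's. Divide the wild-type MIC by the fusion's to obtain the tag's cost. Divide the fusion's by the deletion's to obtain the protection left. Repeat any difference of just one well. If there is no cost, look for a dosing or medium error.

**Remedy.** Keep a partly impaired fusion if it clearly outperforms the deletion on all three compounds. Recalculate exposures from its own MICs, then follow growth and protein signal across a dose series for each fungicide. Useful doses may lie far below the MIC. Report each cost, and use the fusion as the control for strains derived from it.

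**When to rebuild.** Move or change the tag if any MIC approaches the deletion's, or if you need native transport activity.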